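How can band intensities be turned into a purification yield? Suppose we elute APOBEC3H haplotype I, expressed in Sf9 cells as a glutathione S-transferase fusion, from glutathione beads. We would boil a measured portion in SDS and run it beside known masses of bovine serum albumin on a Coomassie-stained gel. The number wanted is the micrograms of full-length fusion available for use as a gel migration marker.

This Sf9 fusion edits DNA on beads but not detectably after elution, so activity measurements call for fresh beads. Here the signal comes from dye binding to denatured protein, and catalysis never enters the calculation.

Within the linear range, intensity I follows mass m as I = am + b, with a and b fitted from the albumin standards. Thus m = (I − b)/a. Loading volume v from total eluate volume V gives yield = (V/v)(I − b)/a, in albumin equivalents. A migration marker needs no activity either, so elute everything and apply the formula.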